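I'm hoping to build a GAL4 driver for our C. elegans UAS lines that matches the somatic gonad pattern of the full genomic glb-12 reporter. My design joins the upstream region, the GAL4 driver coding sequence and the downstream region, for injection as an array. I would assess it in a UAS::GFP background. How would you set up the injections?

Add the native glb-12 introns to the needle. Your design omits them, and without them these flanks won't drive somatic gonad expression. You needn't reclone, as separate fragments work.

Make three PCR products covering the first intron, the middle two, and the fourth. Use 2 ng/µL of each with your linear driver, for which I'd try 25 ng/µL. Inject a control without fragments at the same total DNA, and score gonadal GFP in three lines per mix, about ten worms each. Keep the driver line that best matches the genomic reporter.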